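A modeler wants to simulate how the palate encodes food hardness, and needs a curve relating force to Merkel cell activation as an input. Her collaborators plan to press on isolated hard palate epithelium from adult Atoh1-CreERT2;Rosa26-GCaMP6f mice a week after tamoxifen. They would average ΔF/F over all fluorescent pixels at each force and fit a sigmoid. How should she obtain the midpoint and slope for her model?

Begin with where the light originates. Let w be the share of baseline fluorescence from Merkel cells, M(f) their ΔF/F at force f, and N(f) that of other labeled cells. Since fluorescence adds, the measured curve is

R(f) = wM(f) + (1 − w)N(f).

In this cross, around a tenth of the labeled palatal area contains the Merkel marker keratin 8. If resting brightness is similar throughout, R ≈ 0.1M + 0.9N.

Were N zero, R would be a scaled copy of M, with the same midpoint. But non-Merkel epithelium responds to compression, even without Merkel cells present, so the fitted parameters could largely describe other cells. One measured curve cannot determine two unknown ones.

The remedy is to bring w close to 1. Drive the reporter with VGLUT3-Cre, whose labeled palatal cells are nearly all Merkel cells. Confirm by double staining that about 90% or more of GFP-positive cells contain keratin 8. Measure separate cell bodies 9–12 µm wide, avoiding labeled afferents and discarding cells that fail to recover. Fit those responses, and put their midpoint and slope into the model.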